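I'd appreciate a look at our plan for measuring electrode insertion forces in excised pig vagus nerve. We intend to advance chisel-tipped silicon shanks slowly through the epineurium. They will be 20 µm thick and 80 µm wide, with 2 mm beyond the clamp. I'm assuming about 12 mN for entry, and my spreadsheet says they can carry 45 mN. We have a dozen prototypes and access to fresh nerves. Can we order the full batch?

Ordering on that nearly fourfold margin would treat a pinned-tip load as a guarantee of entry. Thin shanks with similar margins can buckle on sheathed ganglia. Whether nerve trunks share the problem is unknown, so use your prototypes first.

Your 45 mN comes from P = π²EI/(KL)², with E = 169 GPa, I = wt³/12 and K = 0.7. The worst case, a free tip with K = 2, gives only about 5.6 mN.

Record force and video for about ten insertions into fresh nerve at your working angles.

If shanks bow well below 45 mN, first try redesigning with K = 2 and P at least three times the entry force, measured with a shank too stiff to buckle. Changing K alone doubles the required thickness. Should entry take 20 mN, you would need about 45 µm.

If they bow near 45 mN, revisit your 12 mN assumption by measuring the force with a stiffer shank, and resize to suit.

If every insertion succeeds, confirm that in nerves from other pigs, and then order the batch.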